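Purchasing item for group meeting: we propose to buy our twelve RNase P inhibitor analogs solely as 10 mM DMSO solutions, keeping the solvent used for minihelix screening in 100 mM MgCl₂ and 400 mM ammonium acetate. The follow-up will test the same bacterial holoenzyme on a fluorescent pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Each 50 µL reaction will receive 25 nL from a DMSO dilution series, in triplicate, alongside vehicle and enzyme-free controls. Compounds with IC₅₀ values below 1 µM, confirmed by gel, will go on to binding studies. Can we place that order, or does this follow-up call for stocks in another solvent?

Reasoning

The usual expectation is that DMSO stocks carry over between assays without trouble, so let me start with the dose. Adding 25 nL to 50 µL is a 2,000-fold dilution, which leaves 0.05% DMSO, or about 7 mM.

For that to cause a failure, the most plausible route would be through RNA folding. Dropping magnesium tenfold and ammonium acetate fourfold removes some stabilization, and DMSO can weaken RNA structure, so a solvent effect hidden in the screen could emerge in the follow-up. However, appreciable destabilization generally takes percent levels of DMSO. You are also using the holoenzyme, whose protein subunit supports activity at moderate magnesium, and 10 mM is a comfortable concentration for it. I can't make that mechanism persuasive at your dose, and the vehicle wells account for any small shift in rate.

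Could the stocks limit the measurement instead? A 10 mM stock gives a top concentration of 5 µM. With an ordinary dose response slope, a compound with a 1 µM IC₅₀ would reach about 83% inhibition there, and stronger ones would approach a full plateau. Weak analogs will give incomplete curves, but you aren't advancing those anyway.

That leaves the compounds themselves. Precipitation is a modest concern at 5 µM and below, and another stock solvent would hardly change their solubility in an essentially aqueous reaction. Intrinsic fluorescence or quenching could distort the readout, but your enzyme-free controls and gel confirmation address that. Potencies may well shift with the new substrate and salt, though that would most likely reflect changes in binding, which is what the follow-up is there to reveal.

I'm confident that nothing here calls for a different solvent. Place the order for all twelve as 10 mM DMSO solutions and run the follow-up as planned.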